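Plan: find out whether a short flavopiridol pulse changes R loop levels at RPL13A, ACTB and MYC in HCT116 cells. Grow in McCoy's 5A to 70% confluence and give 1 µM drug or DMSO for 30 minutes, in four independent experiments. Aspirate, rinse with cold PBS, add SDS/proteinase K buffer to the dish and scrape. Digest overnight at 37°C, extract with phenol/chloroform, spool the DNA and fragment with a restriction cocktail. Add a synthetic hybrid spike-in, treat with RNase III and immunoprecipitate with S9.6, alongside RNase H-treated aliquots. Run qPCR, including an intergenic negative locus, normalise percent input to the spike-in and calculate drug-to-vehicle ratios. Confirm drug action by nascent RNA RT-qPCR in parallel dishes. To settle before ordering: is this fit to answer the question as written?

A thirty-minute pulse can only be measured faithfully if the cells have no chance to recover before lysis. Flavopiridol inhibits CDK9 reversibly, and R loops can turn over within minutes. A slow harvest in warm, drug-free liquid could therefore restart transcription and erase the effect, even while the parallel dishes confirmed inhibition. Here, however, the cells receive only a cold rinse before SDS and proteinase K are added directly to the dish. There is no trypsinisation or centrifugation of living cells, so meaningful recovery is unlikely.

Hybrids could also be lost or formed during extraction, before the spike-in is present to report it. Digestion at 37°C, spooling and restriction fragmentation are gentle, though, and the lysis buffer rapidly disables cellular nucleases. Free RNA is unlikely to invade intact duplex DNA extensively under these conditions. Recognition of double-stranded RNA by S9.6 might matter when a drug alters RNA abundance, but RNase III reduces that competition, and the RNase H aliquots and intergenic locus establish specificity and background.

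Normalisation could conceal a widespread fall in R loops if the reference were another transcribed gene. The synthetic hybrid is unaffected by treatment, so it avoids that problem, while percent input accounts for the amount of genomic DNA. Timing also seems suitable. At a rough elongation rate of two to three kilobases per minute, polymerases already released should clear these short genes well within the pulse. Restriction fragments do limit resolution, so a promoter gain and a gene-body loss on the same fragment could partly cancel. That makes each result a net change across the assayed fragment, which still addresses a question posed at the level of loci.

The plan is fit to go ahead as written. The most credible route to a misleading result, reversal of inhibition during harvest, is already closed by lysis in the dish, and confidence is fairly high that the ratios will reflect real changes at the three loci.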